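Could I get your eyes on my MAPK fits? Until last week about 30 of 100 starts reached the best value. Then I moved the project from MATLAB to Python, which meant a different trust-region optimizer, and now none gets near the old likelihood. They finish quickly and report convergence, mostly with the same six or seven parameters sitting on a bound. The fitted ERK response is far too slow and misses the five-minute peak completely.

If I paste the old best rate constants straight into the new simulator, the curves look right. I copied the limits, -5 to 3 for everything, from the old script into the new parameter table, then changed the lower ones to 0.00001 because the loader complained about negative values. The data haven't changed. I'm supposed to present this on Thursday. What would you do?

Your bounds are almost certainly on the wrong scale. The old -5 to 3 would have been log10 values, meaning 0.00001 to 1000. The new table evidently wants linear values, so your lower limit is now right, but your upper limit is 3 instead of 1000. That excludes fast rates, which explains the pinned parameters and slow ERK response.

1. Confirm that the stuck parameters sit at 3 and that some old best values exceed it.
2. Set the upper bounds to 1000 and the estimation scale to log10. In PEtab version 1, that is the parameterScale column, and the bounds stay linear. Check that starts are also sampled in log space.
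3. Evaluate the new objective at the old best parameters, including scaling and noise terms. If it differs, compare the noise models and likelihood conventions, such as a factor of two or an omitted constant.
4. Optimize from that point, then rerun the 100 starts. I would only look at the optimizer's gradients and tolerances if the success rate remains far below 30.

This should be fixable before Thursday. If time runs short, present the MATLAB fits, which this mistake doesn't affect.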